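Bright spots of galectin-8 mark torn membranes around bacteria that a macrophage has swallowed. The calcium chelator BAPTA-AM erases the spots although the damage persists, because it stops the marker from gathering. The cells look protected when they aren't.

Gut organoids from microbially colonized animals can mislead too. Their brighter calcein staining suggests a sluggish export pump, but may reflect more of the enzymes that light up the dye. In both, a change in the reporting can pass for a change in the biology.

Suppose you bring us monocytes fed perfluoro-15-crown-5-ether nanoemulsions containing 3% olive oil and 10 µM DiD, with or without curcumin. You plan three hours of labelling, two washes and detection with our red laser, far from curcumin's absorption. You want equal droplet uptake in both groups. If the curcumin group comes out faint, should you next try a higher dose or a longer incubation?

Both options trust a label that travels in the same small compartment as the test substance. Whenever a treatment can reach its own readout, a weak signal may just mean weak reporting. Curcumin could be your chelator and DiD your missing spots, with the droplets present all along. Dosing up to equal brightness would then overload one group. The earlier cases need alternative assays in cells, but yours can first be examined without any.

Curcumin does lower DiD fluorescence in these emulsions, although their excitation bands lie over 200 nm apart. The near-identical DiR is essentially spared. The evidence is limited and the cause unknown, so we ask you to compare formulations before changing the labelling.

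For each dye, bring loaded and drug-free emulsions made with the same oil, cosolvent and processing. We will read twofold dilutions to 1:16, at 644/665 nm for DiD and 750/780 nm for DiR. Expect the curcumin/DiD curve to lie below its control, and switch to DiR if its two curves agree within the scatter between batches.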